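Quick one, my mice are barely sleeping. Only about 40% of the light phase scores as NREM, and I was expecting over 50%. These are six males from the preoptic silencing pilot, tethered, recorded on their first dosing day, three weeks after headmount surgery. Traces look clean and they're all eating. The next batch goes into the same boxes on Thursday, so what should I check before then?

My best bet is that the silencing is working. The preoptic area contains sleep-promoting neurons, so inhibiting it could well bring NREM down to 40%. You need comparisons without ligand and without the construct to know, so I'd check these in order.

1. Separate the drug from the dosing. Score any undosed recordings from these mice, or record 24 hours after washout, followed by a vehicle day. Normal sleep on both points to the ligand or silencing and clears the boxes. If you used ivermectin, it lasts for days, so test the boxes with undosed, habituated mice instead. Check its dose too, since 10 mg/kg i.p. can reduce sleep by itself. At that dose, draw no conclusion about the neurons, and try 5 mg/kg, first in mice without functional GluCl.

2. Look for injection or tether stress by plotting NREM hourly. A loss confined to the first hour or two suggests the injection, which daily handling and saline injections should reduce. Poor sleep that improves over successive days suggests the tether. Allow five to seven days on the cable, and check that the commutator turns freely and the mice can curl up in their nests.

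3. Check the boxes if undosed sleep is also low. Simultaneous awakenings across mice are a good sign of noise or room traffic. Log light and temperature for a day, aim for about 23 to 25°C, and provide nesting material that won't snag the cable.

4. Hand-score an hour or two from two mice against video. Even with clean traces, an automatic scorer can call NREM wake if silencing lowers delta power.

For Thursday, start handling the new mice now, and delay dosing until they have habituated and given you two stable baseline days. Give vehicle and ligand at the same clock time in counterbalanced order, with full washout, and include mice without the silencing construct to catch effects of the ligand itself.

If undisturbed baselines settle at 45 to 50% with normal bouts and a clear day and night difference, carry on. Strain and scoring rules can account for that much, and the change within each mouse matters more.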